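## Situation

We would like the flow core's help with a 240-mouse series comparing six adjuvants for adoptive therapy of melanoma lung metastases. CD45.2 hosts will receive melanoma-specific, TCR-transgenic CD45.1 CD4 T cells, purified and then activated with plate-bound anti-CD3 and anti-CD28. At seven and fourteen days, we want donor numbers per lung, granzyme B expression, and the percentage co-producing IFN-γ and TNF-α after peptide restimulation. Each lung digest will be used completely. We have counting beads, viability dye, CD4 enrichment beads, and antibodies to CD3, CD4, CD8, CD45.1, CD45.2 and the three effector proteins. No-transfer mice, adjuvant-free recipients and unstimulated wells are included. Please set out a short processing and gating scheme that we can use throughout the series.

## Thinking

The tempting scheme is to enrich each digest for CD4 cells, add peptide, and gate CD3, CD4 and then CD45.1. Enrichment would save instrument time, but its necessity is doubtful. A lung yielding ten million cells with 0.1% donors contains 10,000 donor cells. A fifth of that digest supplies 2,000, giving about 2% counting error. Acquiring everything at 10,000 events per second takes about 17 minutes per lung, or 70 hours overall, which is heavy but feasible across staggered cohorts.

Enrichment also has a biological cost. Peptide must be presented on MHC class II, which mouse T cells are known essentially to lack. Removing B cells, macrophages and dendritic cells would make stimulation depend on residual contaminants, whose abundance could vary with adjuvant. Unstimulated wells would not reveal that failure.

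The gate raises a related problem. Antigen recognition lowers surface CD3 within hours and can lower CD4, so conventional gates risk discarding the strongest responders. Purity at transfer also cannot guarantee the same coreceptor phenotype two weeks later. CD45.1 identifies donors regardless, and the no-transfer mice already define its background. These considerations make a fairly strong case for leaving the CD4 beads unused.

Each whole lung should therefore be digested, filtered and resuspended in a known volume. One fifth receives counting beads before further washes and is stained directly for donor numbers and granzyme B, avoiding loss through stimulated degranulation. The remainder is divided equally between peptide and unstimulated wells at a constant cell density, cultured for five hours with brefeldin A for the last four, and stained for viability, surface markers and intracellular cytokines.

Gating runs from a generous scatter gate through singlets and live cells to CD45.1-positive, CD45.2-negative donors. Donors per lung equal donor events multiplied by beads added over beads acquired, multiplied by five. Co-production is the IFN-γ and TNF-α double-positive percentage minus its unstimulated background. Throughout the series, all donors form the denominator, with CD3, CD4 and CD8 reported as phenotypes and never required for inclusion.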